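Cycloheximide, which blocks protein synthesis, is used to identify genes that switch on without new protein. Some transcripts are held back at one hour but catch up by two, probably through stress signalling and lost repressors. Measured late, they are misclassified as needing no new protein.

Likewise, low oxygen suppresses granule release by natural killer cells in mixed blood cultures on day three. By day seven release matches controls, although killing remains impaired. In both assays, a real difference closes before anyone looks.

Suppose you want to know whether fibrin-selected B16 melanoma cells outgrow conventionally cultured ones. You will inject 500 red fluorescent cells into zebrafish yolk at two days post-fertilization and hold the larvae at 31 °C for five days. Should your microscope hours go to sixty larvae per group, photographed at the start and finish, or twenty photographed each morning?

The first design also leaves time for a difference to close unseen. Each graft's gain over its starting size, like the early transcript difference, could vanish before the last photograph, leaving you unable to tell faster growth from better survival.

Choose the second. Conventional cells can reach roughly 170% of starting burden by day three and selected cells 250%, before both fall sharply, probably through host rejection. Simply moving the endpoint earlier is insufficient, because labs' results are mixed and yolk grafts may also stay flat or dwindle.

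1. Pilot yolk against the perivitelline space, with identical cells and temperature.
2. Image daily, calculating burden as area times mean fluorescence, summed over all tumor sites.
3. If a peak appears, fix that day for the main analysis, and report peak/start and final/peak separately. Otherwise, report final/start.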